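"No rise in melting temperature, so wrong ligand" is a tempting verdict on a nutrient-binding protein. Yet purified protein can ignore its true ligand, probably because it still carries some from the cells that made it. Repeated dialysis can reveal binding.

Likewise, brain tumour cells fed human platelet lysate can have interferon signalling running before any treatment. An unidentified ingredient stimulates the control wells, probably making test compounds look weak. In both cases, the reference seems to have been dosed already.

Exercise.

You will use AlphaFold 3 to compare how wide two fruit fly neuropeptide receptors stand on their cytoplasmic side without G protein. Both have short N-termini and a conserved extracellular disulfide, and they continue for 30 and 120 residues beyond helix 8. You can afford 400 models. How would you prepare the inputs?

Solution. Each supposedly empty subject carries potential filling, and a self-filled reference can look stimulated. Like the leftover ligand or the lysate, the tail arrives uninvited. AlphaFold 3 can lodge a receptor's disordered tail in its effector cavity, probably widening it. For fly receptors this is only a suspicion, but unequal insertion could fake a difference between them.

Predict 100 models of each receptor cut just after helix 8, and 100 at full length. Count tail insertions, including low-confidence ones, and see whether cutting reduces the opening. Base the comparison between receptors on the shortened inputs.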